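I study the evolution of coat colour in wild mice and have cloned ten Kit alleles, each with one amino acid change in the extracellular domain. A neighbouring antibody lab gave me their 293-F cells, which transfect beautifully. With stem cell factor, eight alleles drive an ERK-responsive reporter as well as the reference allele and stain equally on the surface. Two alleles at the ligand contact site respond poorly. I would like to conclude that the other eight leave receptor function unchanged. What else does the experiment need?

It needs different cells. The 293-F line is used for protein production, and such cells may fold a fragile receptor that a melanocyte could not. Both signal and surface staining can then look normal despite a real defect. Your contact-site alleles offer no reassurance, because poor binding is apparent in any host.

1. Above all, repeat the eight in a mouse melanocyte line and an unrelated non-production line, such as fibroblasts.
2. Mark alleles that alter a cysteine, a buried residue or a glycosylation site. Watch these closely, but test all eight.
3. Give each host the reference allele, empty vector, known harmless alleles and a binding mutant. Add a mild folding mutant if one exists. Cells that fail to detect it cannot establish that an allele is normal.
4. Check that the reference construct raises the signal above empty vector, especially as melanocytes have their own Kit. Use a non-saturating DNA dose, starve the cells of serum, and keep some wells free of ligand. Removing endogenous receptor can lower background, but would not change how a production line folds proteins.
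5. Divide reporter readings by a co-transfected control, then compute (allele − empty vector)/(reference − empty vector) for each host. Hold constructs, reporter and timing constant, and stain for surface Kit in every host.
6. Draw cutoffs from the harmless and defective controls in each cell type. Describe an allele as functionally normal only when it passes in both melanocytes and fibroblasts. Call it damaging when it fails in both, even if it passed in 293-F. Leave the rest as host-dependent or indeterminate.
7. Follow up conflicts by comparing the fraction of Kit at the surface and the maturity of its glycans between hosts.

Support for this kind of concealment is narrow and comes from a different receptor, and folding is only a proposed cause. You can check it for Kit by including 293-F in the same matched experiment.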